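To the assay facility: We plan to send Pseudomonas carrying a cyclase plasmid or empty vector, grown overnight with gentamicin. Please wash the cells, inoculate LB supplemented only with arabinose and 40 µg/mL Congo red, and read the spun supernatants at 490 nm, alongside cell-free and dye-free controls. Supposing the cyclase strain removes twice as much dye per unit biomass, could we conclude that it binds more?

Reply: Unequal growth is the usual objection, but you are already allowing for biomass.

A measurement by disappearance credits the cells with every loss, so it reads high whenever something else takes material out of solution. Your mention of gentamicin caught my eye, because it can precipitate Congo red, which then pellets as though bound. That is why it belongs in overnights but in no dye-containing tube.

To do this, however, it has to meet the dye. Yours is discarded with the overnight medium and the wash, and none is added afterwards. So yes, that result would support greater binding by the cyclase strain. We will run the protocol as written and report percent bound, normalized to biomass.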